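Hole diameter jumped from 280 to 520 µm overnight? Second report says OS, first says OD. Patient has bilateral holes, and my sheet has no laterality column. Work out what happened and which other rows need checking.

Almost certainly these are two different eyes, 280 µm in the right (OD) and 520 µm in the left (OS), which look like one growing hole because your sheet can't tell them apart. Overnight enlargement on that scale is implausible.

To confirm it, open both original scans, check the patient ID and acquisition dates, and look at the fundus images. In standard orientation, the disc lies to the right of the fovea in a right eye and to the left in a left eye. If both show the same eye, one label is wrong and the size difference still needs explaining. Check whether one scan missed the hole's center, or whether one figure is minimum diameter and the other basal, then remeasure both the same way.

I haven't seen your sheet, but I'd check rows in this order. Start with every row for this patient, then all other patients with bilateral holes, including those whose second hole developed later. Next take patient IDs with multiple preoperative scans or operations. Then flag size changes above roughly 100 µm between close visits, holes that apparently close without treatment or reopen, and surprising jumps in acuity. Those flags will miss swaps between similar eyes, so check bilateral patients even when their numbers look sensible. Unilateral cases are lower risk, although acuity, lens status or axial length could still have come from the fellow eye.

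Save an untouched copy, add a laterality column, and fill it for every row from the OCT export, checked against the operative note. Don't infer the eye from hole size, and leave unresolved rows out of eye-level analyses. Use patient ID, eye and date together as the key, and redo any merge made on patient ID alone, since it may have paired one eye's size with the other's outcome. When you rerun the analysis, account for two eyes from one patient being correlated.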